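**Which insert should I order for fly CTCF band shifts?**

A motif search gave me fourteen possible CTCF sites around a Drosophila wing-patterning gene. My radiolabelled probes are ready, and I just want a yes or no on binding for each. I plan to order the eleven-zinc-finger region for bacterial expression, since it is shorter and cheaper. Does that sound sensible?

**Best answer:** Order the whole coding sequence and screen with it as a GST fusion. Despite its size, about 120 kDa, you can get enough active protein from E. coli. The fingers recognise the motif, yet on their own they sometimes fail to shift real sites, so your cheaper insert cannot deliver a trustworthy "no". Reserve that verdict for probes that remain unshifted over a range of full-length protein amounts that shifts a known site. How often the short version fails is poorly established, but running both would tell you for your probes.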